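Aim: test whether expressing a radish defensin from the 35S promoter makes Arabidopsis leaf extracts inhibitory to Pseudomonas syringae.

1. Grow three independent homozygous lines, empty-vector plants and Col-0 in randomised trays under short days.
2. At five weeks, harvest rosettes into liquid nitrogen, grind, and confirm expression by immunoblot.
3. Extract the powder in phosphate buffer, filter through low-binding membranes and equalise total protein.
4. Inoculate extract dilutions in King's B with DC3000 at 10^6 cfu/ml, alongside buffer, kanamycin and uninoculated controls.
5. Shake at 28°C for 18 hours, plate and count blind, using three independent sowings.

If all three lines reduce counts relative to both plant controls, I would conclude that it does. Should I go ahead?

Let's start with what else is in a ground Arabidopsis leaf. When the powder thaws in buffer, myrosinase meets glucosinolates and releases antibacterial products, while the leaf also supplies sugars and amino acids. An extract could therefore move counts in either direction relative to buffer. But our deciding comparison is with Col-0 and empty-vector extracts, grown in the same randomised trays and processed identically, so that background should be shared.

Could the transgenic plants differ for some other reason? An insertion might disrupt a defence gene, but that is unlikely in three independent lines, and the empty vector covers the marker and transformation. Equalising protein could leave us adding more leaf metabolites from a protein-poor line, although nothing here suggests stunted or senescent plants. Defensin expression might also stimulate the plant's own defences. That would matter if we claimed the peptide kills bacteria directly, but we are only asking whether expressing it makes extracts inhibitory, and an indirect route still counts.

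Then we have the ways real activity could disappear. A small cationic peptide can stick to filters, which the low-binding membranes address, or stay behind with cell walls. The magnesium and other salts in King's B may also weaken it, and radish defensins are chiefly antifungal. These possibilities would limit what we could say about a negative result, but they would not create inhibition specific to the three lines. Plating avoids interference from extract colour, while filtration and uninoculated controls cover bacteria carried over from the leaves.

I would go ahead as planned. If all three lines reduce counts against both plant controls across the sowings, we can be fairly confident that expressing the defensin makes the extracts inhibitory under these conditions, with little risk that the preparation produced the difference.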